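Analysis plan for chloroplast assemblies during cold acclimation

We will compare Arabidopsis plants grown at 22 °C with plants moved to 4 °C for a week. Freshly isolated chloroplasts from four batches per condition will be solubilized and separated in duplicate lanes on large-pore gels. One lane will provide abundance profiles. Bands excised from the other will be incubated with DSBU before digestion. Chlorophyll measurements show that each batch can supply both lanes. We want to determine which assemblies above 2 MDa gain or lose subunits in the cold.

We will use standard digitonin extraction and blue native electrophoresis. Detergent choice would change if intact chloroplasts were cross-linked, because they then become hard to dissolve with mild detergents and call for 1% SDS. In this design, DSBU first meets the proteins after electrophoresis. It cannot affect their release, and SDS would dismantle the complexes before any links had formed.

1. We will adjust all preparations to the same chlorophyll concentration and keep them on ice in dim light.
2. We will solubilize them in our usual digitonin buffer, holding the ratio of detergent to chlorophyll and the incubation time constant, so that handling differences do not imitate an effect of cold.
3. We will remove insoluble material in a chilled centrifuge and load equal chlorophyll equivalents, with both growth conditions represented on every gel.
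4. We will run the gels in the cold with Coomassie in the cathode buffer, alongside native mass standards.
5. We will cut the first lane into equal slices, digest each with trypsin, and calculate iBAQ values for every protein in every slice.
6. We will equilibrate bands from the second lane in a buffer free of primary amines, react them with DSBU, quench the reaction and digest the proteins. Cross-linked peptides will be identified with control of the false discovery rate.
7. We will align lanes using well-characterized complexes and cluster the migration profiles. Known subunits must group together before we interpret unfamiliar members.
8. We will compare each subunit's share of its assembly between temperatures, treating the plant batch as the unit of replication.

A proposed new partner will be reported as better supported when an interprotein cross-link accompanies its comigration. Failure to find such a link will not count as evidence that the proteins are separate, since many real contacts yield no detectable linked peptide.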